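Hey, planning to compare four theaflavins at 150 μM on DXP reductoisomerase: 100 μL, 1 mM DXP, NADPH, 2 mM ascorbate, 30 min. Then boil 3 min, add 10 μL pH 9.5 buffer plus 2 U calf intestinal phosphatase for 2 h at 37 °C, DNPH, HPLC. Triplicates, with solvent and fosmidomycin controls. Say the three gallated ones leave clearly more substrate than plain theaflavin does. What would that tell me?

Your readout depends on a second enzyme, since leftover DXP has to be dephosphorylated before you measure it as the DNPH derivative of deoxyxylulose. Polyphenols bind proteins, and boiling won't remove them, so I did wonder about carryover inhibiting the phosphatase.

The amounts are strongly in your favour, though. You have at most 0.1 μmol of DXP, and 2 U nominally handles 2 μmol per minute. Over two hours, that is roughly a 2,000-fold excess. Even allowing for suboptimal conditions and competition from NADPH, inhibition would have to be nearly total to leave much DXP unconverted. It would also push the wrong way: a blocked phosphatase gives a smaller peak, which looks like less remaining substrate and a weaker inhibitor. To create your pattern, plain theaflavin would have to shut down the phosphatase while the gallated ones, generally the stronger protein binders, spared it. Ascorbate is the same in every tube, so it doesn't explain the difference either.

So, with the solvent control showing good consumption and fosmidomycin preserving substrate, your result would mean that the three gallated theaflavins inhibit DXP reductoisomerase more strongly than plain theaflavin at 150 μM. That points to the galloyl group contributing to inhibition. Express each as percent inhibition from the DXP consumed relative to the solvent control, then run concentration series if you want to rank the three by potency.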